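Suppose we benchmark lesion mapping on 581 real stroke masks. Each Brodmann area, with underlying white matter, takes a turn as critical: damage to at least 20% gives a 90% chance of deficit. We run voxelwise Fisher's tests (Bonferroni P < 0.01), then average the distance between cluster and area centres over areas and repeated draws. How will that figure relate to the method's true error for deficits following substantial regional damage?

Because we choose the critical area ourselves, we know the correct location in every run, and the real masks preserve the way strokes damage neighbouring tissue together. Voxels that share a blood supply with the target become associated with the deficit and draw the significant cluster away from it.

We might wonder whether the arbitrary 20% cutoff manufactures that displacement. It would have to label patients in a way unlike the deficits we want to represent, but loss of a fifth or more of an area is a reasonable definition of substantial damage. Moving the cutoff moderately would reclassify borderline scans and shift the figure somewhat. Many of the same lesions would still qualify, though, and they would follow the same vascular territories, so the source of the displacement would remain. Averaging across areas and draws also limits the influence of any one borderline set.

We can therefore take the average distance as a fair estimate of the method's true localization error for deficits following substantial damage to a single region in strokes like these.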